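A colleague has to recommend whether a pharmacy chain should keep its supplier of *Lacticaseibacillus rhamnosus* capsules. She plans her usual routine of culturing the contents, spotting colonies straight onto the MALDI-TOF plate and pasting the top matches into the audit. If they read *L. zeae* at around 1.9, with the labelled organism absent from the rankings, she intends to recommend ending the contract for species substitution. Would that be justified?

No, because those colonies are probably the very species the supplier promised. Direct spotting makes no exception for honest products: on a Microflex LT with the stock Biotyper 3.1.66 library, some supplement *L. rhamnosus* isolates score 1.700–1.999 as *L. zeae* while their own name goes unlisted. Her first move should be an *L. rhamnosus*-specific PCR with PrI/RhaII, and on that system she should expect almost all to test positive. She should hold the recommendation, confirm positives with a second species-specific PCR, and enter them in the audit as matching the label.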